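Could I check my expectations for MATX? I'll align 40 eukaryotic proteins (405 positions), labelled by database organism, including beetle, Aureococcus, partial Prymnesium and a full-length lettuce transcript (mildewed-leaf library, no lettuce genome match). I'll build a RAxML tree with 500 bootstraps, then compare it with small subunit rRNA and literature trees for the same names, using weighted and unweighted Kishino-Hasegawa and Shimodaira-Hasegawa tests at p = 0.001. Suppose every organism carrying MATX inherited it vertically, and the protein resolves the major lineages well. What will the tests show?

These tests respond to how much worse the MATX alignment fits one topology than another. They cannot identify the cause of a difference, and they assume that each name refers to the same organism in both trees. A database label, however, records what was sampled, which may include parasites, symbionts and food.

The lettuce transcript is the clearest problem. It comes from mildewed leaves and has no match in the lettuce genome, so it probably belongs to the mildew, plausibly the oomycete Bremia lactucae. Being full length says nothing about its origin. With no horizontal transfer at all, an oomycete sequence would group with stramenopiles, while the rRNA and literature trees would force it among green plants. When the protein resolves major lineages well, one such misplacement can cost enough likelihood to cause rejection even at p = 0.001. The beetle sequence could likewise come from an associated protist, although the evidence given does not establish that.

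Fragmentation is a smaller concern. Missing positions in Prymnesium should mainly weaken its placement, rather than produce strong support for a wrong one. Nothing stated makes Aureococcus suspect.

The tests will therefore probably reject the rRNA and literature topologies despite entirely vertical inheritance, with or without weighting and even with the more conservative Shimodaira-Hasegawa test. That result would mimic horizontal transfer. The lettuce sequence should be checked against mildew genomes and removed or relabelled, and the beetle sequence checked for genomic support. The trees should then be rebuilt and tested on matching, verified taxa, with and without Prymnesium. If the remaining labels and reference trees are correct, the significant conflict should disappear.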